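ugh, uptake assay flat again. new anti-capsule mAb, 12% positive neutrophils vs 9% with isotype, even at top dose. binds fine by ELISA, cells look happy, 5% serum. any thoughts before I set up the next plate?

My first bet is the complement, since many anti-capsule IgGs drive little uptake without it, and 5% serum may be too little or may have lost activity. I'd treat 12% versus 9% as no signal, and use the next plate to separate these causes.

1. The serum may be limiting. Use a fresh aliquot at 5, 10 and 20%, with a heat-inactivated control, in buffer containing calcium and magnesium. If it's antibody-depleted, it may have lost C1q, so add that back. Baby rabbit complement at about 10% is a good fallback.

2. The antibody may not bind the bacteria you're using. ELISA binding doesn't guarantee that, as capsule varies with growth conditions and can be lost during heat killing or labeling. Stain the actual assay prep by flow, and if it's negative, confirm the serotype and try a fresh culture.

3. The assay conditions may be too weak. Opsonize for 15 to 30 minutes, then use about ten bacteria per neutrophil for 30 minutes at 37°C with shaking. Check that the bacteria are bright enough to detect, and run a wide titration, roughly 0.01 to 30 µg/mL, in case you've missed the active range.

4. The antibody may be a poor opsonin in this format. Check the subclass, because human IgG4, IgG2 and mouse IgG1 can all be weak here. Recloning as human IgG1 or IgG3 is the usual fix.

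The most useful addition is a known opsonic antibody or immune serum. If that's flat too, the problem is in the assay. If it works, focus on your mAb.

Before using more neutrophils, I'd spend an hour staining opsonized bacteria for bound IgG and C3b. No IgG points to the capsule or epitope, IgG without C3b points to the serum or Fc, and having both points to the cells or readout. If everything checks out except your mAb's C3b deposition, move on to changing the Fc. If it's a human IgG1 headed for mice, first try 2.5% serum from that mouse strain, with its own heat-inactivated control, since an antibody that looks flat in human serum can sometimes work with mouse complement.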